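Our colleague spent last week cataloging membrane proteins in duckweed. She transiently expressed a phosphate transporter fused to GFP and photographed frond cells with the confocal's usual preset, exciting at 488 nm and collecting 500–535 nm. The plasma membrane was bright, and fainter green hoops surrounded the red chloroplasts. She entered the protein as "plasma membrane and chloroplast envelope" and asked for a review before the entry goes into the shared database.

Most people would first take a sharper picture or add an envelope marker. Neither would settle this entry, because neither identifies the source of the light. At this preset, chloroplast autofluorescence can appear as a green outline that survives higher resolution and overlaps a marker. Chlorophyll's distant red peak offers no assurance against it. She should work through the following steps.

1. Image fronds without GFP at the same laser power, gain and display settings. Any hoops there are background. The evidence for this artifact is narrow and qualitative, so she needs to see how bright it is in duckweed on her microscope.

2. Record fluorescence lifetimes in the green channel, which is the step that deserves the most weight. Compare the hoops with the labeled plasma membrane and the chloroplast interior. Expect roughly 2–3 ns for GFP and usually less for autofluorescence, but take the working values from these cells. If lifetime imaging is unavailable, unmix spectral images against references from GFP and unlabeled chloroplasts.

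3. Scan excitation and emission wavelengths, and take new images where GFP most exceeds the background. Excitation at 482 nm with detection at 525–542 nm is a reasonable first try, though the best choice depends on the instrument.

4. Verify that the plasma membrane is still bright, since dimming everything proves nothing. Treat hoops as autofluorescence if they disappear while that reference remains, or if they lack GFP's lifetime.

5. Only if the hoops pass, use markers or immunogold labeling to distinguish the envelope from nearby membranes and cytosol. Envelope proteomics adds little, because plasma and vacuolar membranes can contaminate the fractions.

Meanwhile, the entry should list the plasma membrane alone, with a note about possible chloroplast autofluorescence. A negative result would not exclude a little envelope protein, and a positive one would not demonstrate phosphate transport there.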